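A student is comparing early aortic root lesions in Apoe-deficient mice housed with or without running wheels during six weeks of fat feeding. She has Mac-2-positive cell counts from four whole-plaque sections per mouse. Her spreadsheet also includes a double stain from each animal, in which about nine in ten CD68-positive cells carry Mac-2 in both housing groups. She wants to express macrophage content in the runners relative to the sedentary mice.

Suppose a plaque section contains N macrophages, of which a fraction f express galectin-3, the Mac-2 antigen. The number stained is approximately M = f × N. Solving for N in each group and dividing gives:

N(running)/N(sedentary) ≈ [M(running)/M(sedentary)] × [f(sedentary)/f(running)].

The Mac-2 ratio thus departs from the macrophage ratio whenever f differs between groups. This happens because f falls as plaques advance and can rise with statins or cholesterol withdrawal. Under those conditions, a real loss of macrophages may be hidden, and the total must come from a broader marker such as CD68.

Here, the double stain supplies f for these very animals, and it is high and alike in both groups. The last factor is about 0.9/0.9 = 1, leaving:

N(running)/N(sedentary) ≈ M(running)/M(sedentary).

The student can therefore use her Mac-2 counts in the ordinary way. She should average the sections within each mouse, divide the runners' mean by the sedentary mean, and report that ratio with its confidence interval, noting the double-stain fractions alongside it.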